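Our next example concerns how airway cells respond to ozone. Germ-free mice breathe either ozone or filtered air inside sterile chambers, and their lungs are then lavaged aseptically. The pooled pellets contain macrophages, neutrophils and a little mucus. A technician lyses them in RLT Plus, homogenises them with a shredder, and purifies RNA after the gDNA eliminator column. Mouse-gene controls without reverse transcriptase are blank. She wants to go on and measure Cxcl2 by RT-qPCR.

A hasty verdict would wrongly reject this RNA as contaminated with bacterial DNA. That concern applies to material such as sputum, where bacteria probably survive lysis and their DNA evades the eliminator column. There, you would first vortex the lysate for 5 minutes with 0.5–1.0 mm ceramic beads, sparing the RNA repeated DNase digestion. But these mice are germ-free, so there are no bacteria to open. Ordinary lysis releases the mouse DNA, and her controls show adequate removal. She should quantify the RNA, make cDNA and run the assay as planned.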